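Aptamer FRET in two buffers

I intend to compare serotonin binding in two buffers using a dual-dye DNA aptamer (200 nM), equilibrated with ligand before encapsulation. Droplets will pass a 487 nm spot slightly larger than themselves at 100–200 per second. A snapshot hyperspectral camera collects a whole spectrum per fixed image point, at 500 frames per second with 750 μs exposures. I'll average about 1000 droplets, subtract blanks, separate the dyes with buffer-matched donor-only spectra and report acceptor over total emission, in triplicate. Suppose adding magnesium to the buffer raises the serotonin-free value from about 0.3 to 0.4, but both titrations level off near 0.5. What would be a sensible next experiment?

My first thought is that magnesium screens the DNA backbone and favours the folded state, bringing the dyes together before any serotonin arrives. A shared plateau near 0.5 would then mean that both buffers reach a similar bound structure, with the available response halved from about 0.2 to 0.1.

Could magnesium be changing the dyes instead? Buffer-matched donor spectra handle changes in spectral shape, but they don't automatically correct brightness. Moving the ratio from 0.3 to 0.4 requires the acceptor-to-donor ratio to rise by about 55%. That is a lot for a direct effect of ordinary magnesium concentrations, and a general brightness change should also have moved the plateau to about 0.6. The common endpoint argues against it.

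I also wonder whether droplet motion could distort the spectra, since each exposure catches a droplet at a different position. But the camera records all wavelengths simultaneously, so partial illumination scales both dyes together, and the spot covers the droplet. After blank subtraction and averaging, I can't see that producing a buffer-specific shift of 0.1 that vanishes at saturation.

So I would take partial prefolding as the working explanation and next titrate magnesium, say from 0 to 10 mM, with no serotonin and with saturating serotonin, holding pH and monovalent salt fixed. I expect the unbound value to climb towards 0.5 while the bound value stays nearly constant. At a few magnesium levels I would then run full serotonin curves. If the prefolded state is the one that binds, affinity should tighten as the response shrinks, whereas unchanged or weaker binding would suggest a different compact state. I would use quadratic fits and reduce the aptamer concentration if the midpoints approach 100 nM, because 200 nM aptamer would hide further tightening. Those results would identify the buffer that best balances affinity against signal size.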